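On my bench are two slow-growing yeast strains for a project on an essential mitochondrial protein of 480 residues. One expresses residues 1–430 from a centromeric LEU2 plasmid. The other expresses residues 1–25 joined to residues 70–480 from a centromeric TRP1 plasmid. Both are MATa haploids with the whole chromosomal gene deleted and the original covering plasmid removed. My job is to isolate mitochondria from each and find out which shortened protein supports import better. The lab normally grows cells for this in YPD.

Two marked plasmids, a long shared coding region and poor growth make me stop and think about the medium. When overlapping pieces of an essential gene sit in the same cell, recombination can reconstruct the complete gene. The resulting cells can outgrow their neighbours in rich medium and make a defect look smaller. For a strain like that, I would select for both markers at every stage.

These constructs, however, are in separate strains. Each cell has only one shortened gene and no copy of the sequence it lacks. The strains are also of the same mating type and will be grown apart. Neither has a partner sequence from which to restore the full gene. Each plasmid is its strain's only source of an essential function, so cells that lose it cannot keep dividing. The usual YPD procedure is appropriate.

1. I will streak both strains from frozen stocks, together with a control expressing the full-length protein from a comparable plasmid in the same deletion background.
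2. I will inoculate separate 10 mL YPD starters from fresh colonies and grow them at 30°C.
3. I will record a growth curve for each strain to find its doubling time and logarithmic range.
4. I will expand each starter into a YPD preculture large enough to seed two litres at OD600 0.05.
5. I will allow the doubling time multiplied by log2(target OD/starting OD). If 0.8 is still logarithmic, that means four doublings, or sixteen hours for a strain doubling every four hours. Staggered inoculations will let me harvest together.
6. I will isolate mitochondria in parallel and run import time courses with equal amounts of mitochondrial protein.
7. I will run the routine immunoblot for expression, since a scarce protein could also explain weak import.
8. I will repeat with independent cultures and compare each variant's initial import rate with the control's.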